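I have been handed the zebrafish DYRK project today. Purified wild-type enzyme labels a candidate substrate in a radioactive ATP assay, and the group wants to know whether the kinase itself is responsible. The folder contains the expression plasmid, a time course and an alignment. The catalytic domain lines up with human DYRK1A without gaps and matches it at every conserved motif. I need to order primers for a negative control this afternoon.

My first thought is to change the β3 lysine to alanine. Is there any reason to distrust that here? I would hesitate with a divergent kinase, one with odd residues in its conserved motifs or large extra segments in its core. Such an enzyme can keep something like half its activity without the lysine, and I would then have to compare several mutants biochemically before calling any of them dead.

The alignment shows nothing of the sort. This domain has the same motifs and length as DYRK1A, where mutating that lysine is a routine way to inactivate the enzyme. I expect a signal near background, so I will order the one primer pair.

I will purify mutant and wild type in parallel with a mock preparation, match the enzyme amounts on a gel, and pick an incubation from the linear part of the time course. If labelling is strong with wild type and falls to about the mock level with the mutant, I will attribute it to our kinase.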